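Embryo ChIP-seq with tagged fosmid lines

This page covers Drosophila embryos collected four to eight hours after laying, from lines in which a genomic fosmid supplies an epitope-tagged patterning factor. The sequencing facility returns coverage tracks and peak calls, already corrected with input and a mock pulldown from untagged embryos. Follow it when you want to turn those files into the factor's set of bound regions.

Fosmid reads pile onto the clone's source locus, where false peaks can accumulate despite both corrections.

1. Mask that locus from one clone end to the other, because flanking genes gain copies too.
2. Mask even reproducible peaks, as all tagged collections share the construct.
3. Determine the motif from unmasked peaks to keep the test independent.
4. Unmask a peak only with separate evidence, such as a strong summit motif seldom matched nearby, because height alone proves little.
5. Compare the original peak density with adjacent regions, since support for this practice is sparse.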